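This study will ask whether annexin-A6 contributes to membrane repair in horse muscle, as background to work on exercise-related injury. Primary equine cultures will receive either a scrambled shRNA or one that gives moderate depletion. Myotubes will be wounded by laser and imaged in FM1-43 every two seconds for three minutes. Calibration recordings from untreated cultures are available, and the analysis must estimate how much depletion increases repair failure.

Each trace reflects dye entering a cell with its own residual annexin level, so intermediate, unclassifiable curves may approach half the total. Our primary outcome will therefore be the number of wounded myotubes absent after one hour divided by the number wounded, compared between groups. We will identify cells from photographs of gridded dishes and exclude none for ambiguous traces. Transduction will follow the start of differentiation by eight hours to protect fusion. Because support from other laboratories is mixed, we will validate the outcome using viability staining and retention of unwounded neighbors.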